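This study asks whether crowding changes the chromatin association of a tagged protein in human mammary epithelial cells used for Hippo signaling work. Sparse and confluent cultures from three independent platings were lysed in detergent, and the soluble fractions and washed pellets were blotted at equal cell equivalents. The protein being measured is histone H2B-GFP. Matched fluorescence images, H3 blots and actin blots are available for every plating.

Comparing raw pellet bands would confuse differences in expression or recovery with differences in association, so the analysis will account for both.

We also considered loss during extraction. That concern applies to weakly or indirectly bound regulators such as YAP1, which can look nuclear yet blot as soluble. Such a mismatch, or a need to retain that kind of protein through harsh washes, would call for crosslinking intact cells with DSP. Our target is a core histone held tightly in nucleosomes. It needs no crosslinking, and we will use the existing fractions.

We will quantify unsaturated, background-subtracted bands and calculate the associated share as pellet H2B-GFP divided by the sum of pellet and soluble H2B-GFP. Pellet H3 will verify chromatin recovery, and actin will indicate carryover. We will report the confluent-minus-sparse difference for each plating, together with the mean.

Experience with extraction losses is mixed across laboratories, so the analyst will make the routine check of fractions against matched images before finalizing the comparison.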